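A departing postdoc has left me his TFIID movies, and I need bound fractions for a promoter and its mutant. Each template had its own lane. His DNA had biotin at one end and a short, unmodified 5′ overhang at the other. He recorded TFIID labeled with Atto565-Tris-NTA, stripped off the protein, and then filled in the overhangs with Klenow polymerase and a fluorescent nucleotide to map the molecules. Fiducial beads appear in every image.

Colocalization counts arise whenever a protein's label lingers near a mapped coordinate, whatever holds it there. When DNA already carries an end dye during the binding reaction, that dye can itself be the attraction, as reported qualitatively for Atto633 with Atto565-Tris-NTA. In that arrangement I would want a restriction site in the primer so that I could release the dye before adding protein, because bleaching leaves material attached.

In these experiments, however, the fluorescent nucleotide went in after the movies were finished. TFIID never encountered a dye on the DNA, so I can analyze the data in the normal way.

I will register each map to its movie using the beads, correct drift, and choose a colocalization radius from the measured offsets. For each lane, I will find the fraction f of DNA positions visited and the fraction b of matching empty regions visited over the same interval. The corrected fraction is (f − b)/(1 − b). I will report both templates with confidence intervals and read their difference as sequence preference under these conditions.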